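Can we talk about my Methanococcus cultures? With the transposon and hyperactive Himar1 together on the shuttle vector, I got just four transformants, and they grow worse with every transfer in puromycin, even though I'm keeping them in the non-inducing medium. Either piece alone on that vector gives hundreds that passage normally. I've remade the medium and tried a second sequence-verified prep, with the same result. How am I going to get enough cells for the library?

Your best bet is to rebuild with a less active transposase. It's probably leaking, cutting up the vector and costing cells their puromycin resistance.

If yours is C9 (Q131R plus E137K), restore glutamine 131, keeping wild type as a fallback. Reduce translation too, with a weaker ribosome binding site or a riboswitch validated in your host. This may not carry over to Methanococcus, so passage beside empty vector for as long as the library needs, then confirm induction gives insertions.

To check the cause, PCR across the vector's transposon in early and late transfers. A short product indicates excision. If a catalytically dead version also grows badly, suspect protein burden or vector instability, and try weaker expression or a smaller construct.

Otherwise, use the hyperactive enzyme on a suicide vector, with pac inside the transposon and transposase outside. Induce during recovery, plate on puromycin, and scale up from the pilot yield. If that's too low, mutagenise genomic DNA in vitro with purified Himar1 and transform that, or try Tn5 transposomes.

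Don't build from the four survivors, since early insertions could dominate the pool.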